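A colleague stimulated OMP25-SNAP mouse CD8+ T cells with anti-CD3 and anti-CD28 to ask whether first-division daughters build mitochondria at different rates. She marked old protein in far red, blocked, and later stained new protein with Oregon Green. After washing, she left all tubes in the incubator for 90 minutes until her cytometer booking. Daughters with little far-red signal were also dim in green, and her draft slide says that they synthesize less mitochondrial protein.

The slide's conclusion does not yet follow, because those 90 minutes served as a degradation chase. Almost all such cells start out labeled. Autophagy begins to lower the signal within 30 to 60 minutes, and it acts fastest in the very daughters she calls low producers. Treating the tubes alike cannot equalize their rates of loss.

She should repeat the stain, wash two or three times at 4°C, and run the cells directly from ice. Provided they clearly exceed tag-negative and freshly blocked controls, each subset's median minus the tag-negative median is her best estimate of synthesis.

She should also return aliquots to 37°C at once, with either vehicle or 20 nM bafilomycin A, and sample at 30, 60 and 120 minutes. Dividing each background-corrected value by its starting value gives retention. If the dim group emerges only with warming and is smaller under bafilomycin, the slide should say that those daughters clear the label faster. Rescue may be partial, since the drug need not stop all loss.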